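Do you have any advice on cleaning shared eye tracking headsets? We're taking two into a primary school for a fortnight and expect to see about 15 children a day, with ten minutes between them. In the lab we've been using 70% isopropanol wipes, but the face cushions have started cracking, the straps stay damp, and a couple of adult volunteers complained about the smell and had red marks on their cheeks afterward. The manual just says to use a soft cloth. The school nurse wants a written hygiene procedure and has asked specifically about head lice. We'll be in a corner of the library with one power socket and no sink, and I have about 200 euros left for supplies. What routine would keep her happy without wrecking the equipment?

I'd put a removable barrier wherever the headset touches a child, and stop using isopropanol on cushions and straps. It is the likely cause of the cracking, and residue or cracked edges could explain the red marks. Replace the damaged cushions first, since cracks can't be cleaned properly.

For about 150 children, allow roughly 70 euros for wipeable cushions or silicone covers, 40 for 200 disposable face liners, 20 for 200 nonwoven caps, and 50 for wipes, hand gel, paper towels and lens cloths. Choose alcohol-free, fragrance-free disinfectant wipes suitable for plastics, and ask the manufacturer to confirm compatibility. Try the routine on an adult beforehand, checking that the liners don't block the cameras or make the headset slip.

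Give each child a fresh cap under the straps and a fresh liner. Afterward, bin both, clean your hands, and inspect the headset for hairs. Wipe the cushion and hard contact surfaces, keep them wet for the label's contact time, then remove residue with a water wipe and dry. Use only a dry microfiber cloth on the optics. Alternate headsets so each gets a whole session to air, and leave them out of their cases overnight. None of this needs a sink or socket.

For lice, tell the nurse that they spread mainly by direct head contact and survive only a day or two off the scalp. Disinfectant wipes don't reliably kill them, so your controls are the caps and inspection. If you find one, tell the nurse privately and seal that headset in a bag for at least 48 hours, or longer if school policy requires. Wash removable straps at 60°C if they tolerate it, or replace them, and carry on with the other headset.

Put this on one page with a cleaning log, adding that you'll postpone children with eye infections or broken facial skin and stop if irritation appears. Send her the draft before buying anything.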